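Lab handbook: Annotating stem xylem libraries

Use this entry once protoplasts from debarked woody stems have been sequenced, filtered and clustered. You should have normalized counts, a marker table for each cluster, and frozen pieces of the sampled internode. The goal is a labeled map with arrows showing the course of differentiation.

1. Leave the WOX4/PXY/PIN1 cluster unnamed. Debarking discards most initials, so it may be ray parenchyma, an endpoint.
2. Microdissect and sequence rays, vessels and fibers from the frozen internode, because anatomy identifies them independently of markers.
3. Name clusters only when transcriptome-wide correlation and shared upregulated genes pick the same reference. A few in situ probes cannot substitute, as rays also stain near the cambium.
4. Draw arrows last, toward these three types, to avoid reversing a lineage.
5. Check each new species for photosynthesis genes in the presumed rays, since other labs' experience is mixed.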